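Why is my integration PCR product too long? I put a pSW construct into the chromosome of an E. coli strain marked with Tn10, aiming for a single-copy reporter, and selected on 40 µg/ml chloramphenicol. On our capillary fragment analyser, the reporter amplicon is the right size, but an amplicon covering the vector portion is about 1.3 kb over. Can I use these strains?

Check the region upstream of cat first. Your Tn10 supplies IS10, which is 1.3 kb long, and chloramphenicol can select cells in which it has landed between the cat promoter and coding sequence. Its outward-facing promoters probably help a lone cat copy provide enough resistance. The same event can occur at a routine 25 µg/ml in pSU8 or pSW plasmids with burdensome inserts. Your reporter stays intact, so checking it alone misses the change.

Amplify across the cat promoter and sequence. You are looking for IS10 flanked by a 9 bp duplication, roughly 50 bp before the start codon.

If you find it, repeat the integration from verified DNA with about 10 µg/ml in plates and broth from the first selection. Make sure the parent strain is suppressed, raising the dose only as needed, and passage as little as possible.

Screen every candidate anyway. Dose evidence is limited, and half or more of single-copy integrants may carry IS10 even under mild selection. A verified IS10-free recipient is worth considering.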